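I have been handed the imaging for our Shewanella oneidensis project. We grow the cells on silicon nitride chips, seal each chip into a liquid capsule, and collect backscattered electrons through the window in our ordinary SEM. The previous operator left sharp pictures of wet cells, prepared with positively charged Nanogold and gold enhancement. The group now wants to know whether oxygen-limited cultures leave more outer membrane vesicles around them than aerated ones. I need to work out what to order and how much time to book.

My first thought is to reuse the gold recipe, since vesicles share the cell's negative surface charge. But my detector responds to heavy atoms, and a surface label probably leaves too few on something so small. I could get handsome cells, miss many vesicles and wrongly call the cultures alike. I need to load the lipid itself with metal after the gold, which means a modified NCMIR counterstain.

I will book two days and the fume hood, working at room temperature except overnight. Each water wash will be three changes of distilled water, three minutes apiece.

1. I fix the open chips for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, and rinse.
2. I apply 6 µM cationic 1.4 nm Nanogold for 20 minutes, wash, enhance for 10 minutes and wash again.
3. I rinse in 0.15 M cacodylate with 2 mM calcium chloride, pH 7.4.
4. I stain membranes for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer, then wash.
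5. I add filtered 1% thiocarbohydrazide for 20 minutes to anchor further osmium, then wash.
6. I give 2% aqueous osmium tetroxide 30 minutes, then wash.
7. I leave the chips in 2% aqueous uranyl acetate overnight at 4 °C, wash, add 0.4% lead citrate for 2 minutes and wash once more.
8. I seal them with about 10 mg/mL glucose to scavenge radicals and try 30 kV, at up to about 20,000×, if the capsule permits.

The recipe comes from atmospheric SEM and has only qualitative support in one species, so I will first try purified vesicles with and without counterstain. I also need a medium-only chip for precipitates and negative-stain TEM for budding. My counts, per cell and per 100 µm², will describe only material near the window. Total release will take a supernatant assay.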